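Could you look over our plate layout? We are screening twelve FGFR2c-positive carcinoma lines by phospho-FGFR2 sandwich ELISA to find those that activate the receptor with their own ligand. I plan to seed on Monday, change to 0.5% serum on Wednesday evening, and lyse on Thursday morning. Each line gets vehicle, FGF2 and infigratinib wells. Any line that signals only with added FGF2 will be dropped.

Rank the lines by inhibitor-sensitive basal signal in 10% serum, and keep your 0.5% plate as a parallel comparison. Overnight starvation can shut down FGF2 production, so a line you want could read negative despite a perfect stimulation control. Measure FGF2 in vehicle lysates from both plates, normalized to total protein. Trust a starved negative only where ligand is maintained, and confirm hits by FGF2 knockdown. Check every line individually, because experience across labs is mixed and some cell types keep their FGF loops running without serum.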